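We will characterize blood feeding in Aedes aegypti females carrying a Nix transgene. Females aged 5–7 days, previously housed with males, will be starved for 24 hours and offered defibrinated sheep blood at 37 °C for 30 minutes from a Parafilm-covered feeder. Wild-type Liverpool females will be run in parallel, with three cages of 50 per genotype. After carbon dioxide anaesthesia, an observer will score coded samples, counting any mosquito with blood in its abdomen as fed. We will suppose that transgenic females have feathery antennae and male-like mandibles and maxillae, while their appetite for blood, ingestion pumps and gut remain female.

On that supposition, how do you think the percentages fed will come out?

For blood to reach the abdomen and be counted, a mosquito must approach the feeder, probe, pierce the Parafilm and pump. On your supposition, appetite, pumping and storage are intact. Once swallowed, blood should remain visible through a 30-minute assay and anaesthesia, and your scoring includes partial meals, so little is lost at those stages.

The vulnerable step is piercing. Females use their toothed maxillae to work the stylet bundle through a surface, whereas male mandibles and maxillae are reduced and unsuited to that job. Stretched Parafilm may be easier to penetrate than skin, but it is still a continuous barrier, and every meal has to cross it. An eager transgenic female could probe repeatedly and be scored exactly like one with no interest in blood.

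Feathery antennae might also impair finding the feeder. In a small cage with a warm source available for half an hour, I would expect that to matter much less than the mouthparts.

I therefore expect most wild-type females to feed, roughly 70–90%, and few transgenic females, possibly almost none, with occasional successes at thin spots or leaks. That gap would reflect failure to reach the blood despite normal appetite and ingestion. Add a parallel test with the same warmed blood offered as open droplets or on soaked cotton, without added sugar, and record landing and probing at the membrane. Transgenic females should probe the Parafilm unsuccessfully but feed at rates much closer to wild type when the blood is exposed.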